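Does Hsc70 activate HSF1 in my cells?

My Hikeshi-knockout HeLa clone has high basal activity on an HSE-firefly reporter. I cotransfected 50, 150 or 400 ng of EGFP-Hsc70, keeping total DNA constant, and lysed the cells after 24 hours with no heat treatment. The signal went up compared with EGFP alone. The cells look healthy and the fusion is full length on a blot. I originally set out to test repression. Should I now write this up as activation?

Not yet. An increase is what I would expect from that plasmid in that clone, and it is compatible with Hsc70 being a repressor.

You deleted the chaperone's nuclear import carrier, and overexpression doesn't compensate. Most of your fusion stays outside the nucleus, away from HSF1. It does share a compartment with firefly luciferase, which is unstable and relies on HSP70. Since counts roughly follow synthesis rate multiplied by the lifetime of active enzyme, protecting luciferase would raise them with no change at the promoter.

The main fix is to **clone a classical NLS onto your Hsc70** and redo the titration. That routes it through importin-α/β, and the counts should then fall as the dose rises. Put Hikeshi back in other wells for an independent rescue.

Then work through the controls:

1. Keep your current construct and add an export-tagged one at equal doses. Use the EGFP to see where each goes.
2. Transfect constitutively expressed luciferase, in cytoplasmic and nuclear forms, plus or minus chaperone. Give half the wells cycloheximide at 25 μg/ml for two hours. Treated counts over untreated counts is your retention.
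3. Normalize each HSE value to sister wells with the same chaperone dose and the same firefly variant on a constitutive promoter. Renilla may respond differently to chaperones, so it won't settle this.
4. Do qPCR for abundant targets such as HSPH1, HSPA1A and DNAJB1, using HSF1 knockdown to verify that they report HSF1.

If RNA and counts both drop, you have repression. If counts and retention climb while RNA stays flat, that points to stabilized enzyme. If RNA climbs as well, activation deserves a serious look.

Be aware that stabilization is a reasonable guess that still needs the direct check in step 2. The rise itself has little evidence behind it beyond conditions like yours, so don't assume it for parental cells, heated cells or a different reporter enzyme.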